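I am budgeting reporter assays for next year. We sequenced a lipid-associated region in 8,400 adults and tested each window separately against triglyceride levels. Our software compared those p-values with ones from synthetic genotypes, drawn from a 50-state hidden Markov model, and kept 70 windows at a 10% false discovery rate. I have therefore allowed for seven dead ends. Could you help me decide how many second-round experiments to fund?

Hold off on budgeting for 63 real signals. Your synthetic genotypes are hidden Markov model knockoffs, which can exceed the target error rate when scored by marginal p-values, even for common variants. They may reproduce too little of the correlation between null and causal variants. No general correction factor exists, so rebuild the list.

Cluster tightly linked variants. Regress each dosage in turn on correlated neighbors outside its cluster and their existing knockoffs, then add permuted residuals to the fit. Generate five such sets jointly.

Score all windows by ancestry-adjusted −log10(p). A window's margin is its top score minus the median of its other five. With R real and K knockoff winners at margins of at least t, keep the real winners at the smallest t giving (1 + K)/(5 × max(1, R)) ≤ 0.10.

Next, run hundreds of traits with planted causal variants through this pipeline on your genotypes. Budget for roughly one false window in ten only if the false fraction averages 10% or less, counting empty lists as zero.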